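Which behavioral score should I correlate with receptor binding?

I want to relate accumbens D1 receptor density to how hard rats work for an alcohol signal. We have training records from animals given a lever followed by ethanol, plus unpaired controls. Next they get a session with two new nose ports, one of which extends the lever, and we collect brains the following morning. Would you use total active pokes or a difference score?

The usual choice is a difference score from the first session, when extinction is lowest, but that session can miss an ethanol cue's reinforcing effect. Preference may be restricted to some later sessions and to sign-trackers, meaning rats that engaged the lever during training. Once you collect the brains, you cannot find out.

Move tissue collection back to allow about four daily unrewarded tests, giving every rat equal exposure. Classify sign-trackers first. Define your individual score beforehand, for example active minus inactive pokes averaged over all tests.

Before correlating anything, check whether that difference is larger in paired than unpaired rats. Model group, port and session jointly, correct your planned comparisons, and contrast sign-trackers with other paired animals. Then examine binding correlations within groups, since pooling can inflate them.

Briefly familiarizing rats with the ports is no dependable shortcut, and masking by exploration remains a hypothesis. Evidence for the delay rests on one laboratory. Others routinely get food-cue effects in a single session without describing habituation, so plot both ports daily to see what holds for you.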